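A measurement can single out a group merely because that group has some side trait that raises the reading.

In picture memory tests, rejecting a near duplicate as "new" is scored as fine discrimination. Failing to recall the original produces the same answer, so poorly remembered categories look well discriminated. Scoring a separate "similar" response helps to untangle them.

In wheat, certain reflectance indices make a leaf's lower face seem wetter than its upper face, probably owing to tissue structure. A water estimate fitted with a physical leaf model avoids this. Both remedies seek a signal that the side trait doesn't reach.

**Exercise**

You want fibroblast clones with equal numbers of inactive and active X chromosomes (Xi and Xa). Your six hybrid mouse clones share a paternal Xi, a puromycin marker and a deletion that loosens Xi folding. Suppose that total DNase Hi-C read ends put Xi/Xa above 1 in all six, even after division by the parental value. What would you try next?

**Solution**

The clones differ from their reference in structure, and structure that boosts a count will imitate quantity. Folding probably does here what leaf structure does to the index, so you risk discarding sound clones.

Reanalyse before recloning. Cis (within-chromosome) pairs inflate the Xi, and can do so more in edited clones, so parental division leaves a surplus. Keep only trans (between-chromosome) pairs, excluding those linking the X homologs. Divide paternal/maternal ends on X by that ratio on the autosomes, omitting outliers. Balanced clones should fall near 1, within the autosomal spread.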